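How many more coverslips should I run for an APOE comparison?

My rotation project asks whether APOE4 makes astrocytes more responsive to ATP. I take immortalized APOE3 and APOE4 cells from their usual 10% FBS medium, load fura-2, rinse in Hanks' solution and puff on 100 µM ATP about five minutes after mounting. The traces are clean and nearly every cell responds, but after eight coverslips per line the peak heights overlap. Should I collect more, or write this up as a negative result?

Best answer: Put 10% FBS in your rinse, recording bath and ATP pipette, using HEPES-buffered DMEM or Krebs-HEPES, and rest the loaded cells in it for 20-30 minutes. APOE4 peaks can be two to three times larger in serum, but APOE3 cells catch up within 2-5 minutes of losing it. Neither hurrying nor adding coverslips in Hanks' will fix that.

Keep serum-free recording as a separate group. Since this is established in just one pair of lines, check that withdrawal raises your APOE3 peaks and that five minutes in serum lowers them again.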